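An enzyme that loses activity when its membrane stalk becomes a minimal linker seems to need the stalk's sequence. Yet a longer linker, equally foreign, can restore activity. The short one possibly spoils folding as well as removing the sequence.

Similarly, fixed brain loses MRI contrast when detergent extracts its lipids. But it also swells, diluting everything left, so the lipids' contribution is probably overestimated. Each procedure makes two changes and attributes the outcome to one.

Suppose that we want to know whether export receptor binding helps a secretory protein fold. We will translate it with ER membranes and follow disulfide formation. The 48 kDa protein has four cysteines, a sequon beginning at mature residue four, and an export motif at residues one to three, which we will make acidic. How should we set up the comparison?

The substitution, like the linker or detergent, acts on something with several roles. Its hidden cost may be the adjacent glycan, and because glycans often assist folding, the receptor could be mistaken for a folding helper.

Acidic residues separating a cleavage site from a close, intact sequon can prevent glycosylation despite normal cleavage, whereas wild type accommodates both glycan and receptor. Laboratories obtain differing results, so begin by checking. Build asparagine-to-glutamine versions of both proteins and compare protease-protected bands on a long reducing gel. A mutant matching both standards, 2–3 kDa below wild type and unchanged by Endo H, lacks its glycan. In that event, verify that glycan-free wild type binds the receptor, and compare folding between the two glutamine versions.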